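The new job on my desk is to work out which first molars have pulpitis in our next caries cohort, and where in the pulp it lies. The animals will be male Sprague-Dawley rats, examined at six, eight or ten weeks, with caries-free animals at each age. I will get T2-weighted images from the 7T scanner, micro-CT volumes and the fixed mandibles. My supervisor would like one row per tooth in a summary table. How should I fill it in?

The biggest decision is what to enter for a bright horn. If I call it pulpitis, I will mislabel nearly all my controls, because sound horns in these rats are bright with no inflammatory cells. I cannot call it healthy either, as similar-looking horns under moderate caries contain some. Cusp wear or naturally watery young tissue might explain the signal, but I can proceed without settling that.

I will fill in the lesion column first, from micro-CT with the MRI closed. The categories are moderate for middle-third dentin, deep for inner-third dentin, and exposed.

I will ask for every animal to be scanned at a repetition time of 3500 ms and an echo time of 36 ms, with 0.3 mm slices. Each carious tooth then gets viewed beside sound teeth of its own age.

Where only the horn is bright, I will write "nondiagnostic." Where brightness beneath a deep, closed lesion extends well beyond the control pattern, I will record inflammation in that part of the coronal pulp. This is a usable judgment by eye, although it has no validated threshold and its diagnostic accuracy is not established. Normalizing peak pulp signal to the deep masseter will not give me a dependable way to separate closed lesions from sound teeth.

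Exposures need their own reading. Signal drops around the opening, right where inflammatory cells are dense, so I must not write "recovering." Inflammation also runs beyond the dark patch, which rules out using its rim as the border of healthy tissue. A root canal with no signal will not count as diseased on that basis, since uninflamed canals can look that way.

The table will therefore have separate columns for lesion stage, MRI pattern and histology. I will order CD43 and CD68 staining now and use it to decide early pulpitis and severity.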